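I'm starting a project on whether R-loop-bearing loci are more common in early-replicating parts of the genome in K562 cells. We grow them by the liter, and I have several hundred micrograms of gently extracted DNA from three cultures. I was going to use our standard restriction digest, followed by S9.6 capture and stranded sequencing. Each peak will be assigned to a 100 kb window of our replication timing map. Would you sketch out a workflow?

Your standard digest suits this project. The time to abandon it is when the answer depends on exactly where a hybrid stops. Restriction fragments carry neighboring duplex into the pulldown, which broadens peaks and ties their edges to the enzymes' sites. For that sort of question I would use mung bean nuclease, which cuts at junctions while preserving hybrids, and avoid S1, which can misplace them.

You, however, are assigning peaks to 100 kb windows. Those are far larger than typical fragments from a restriction cocktail, so trimming the flanks would rarely change an assignment. You also have DNA to spare. I would proceed as follows.

1. Digest DNA from each culture separately under your usual conditions, and look at a little on a gel to confirm that all three are cut to a similar extent.
2. Recover the fragments by phenol-chloroform extraction and ethanol precipitation. Save some of each as input, which will help account for the uneven copy number in K562.
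3. Divide the remainder, incubating one half with RNase H and the other in buffer alone.
4. Carry both halves through S9.6 capture. If you have primers for known positive and negative loci, verify enrichment by qPCR before paying for sequencing.
5. Build single-stranded DNA libraries so that strand information is retained, and sequence them along with the inputs.
6. Call peaks on each strand against input. Retain those that recur among cultures and disappear with RNase H.
7. Place each peak in one window by its midpoint, and compare the fraction of early and late windows containing peaks. Early regions tend to be rich in active genes, so also compare windows with similar gene density and expression.

When you write it up, describe the peaks as regions containing R-loops. That is all the resolution your timing comparison needs.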